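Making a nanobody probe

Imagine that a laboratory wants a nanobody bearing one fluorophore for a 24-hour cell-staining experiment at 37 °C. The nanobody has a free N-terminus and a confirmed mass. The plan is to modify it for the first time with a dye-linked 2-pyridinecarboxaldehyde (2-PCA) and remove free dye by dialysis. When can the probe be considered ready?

Readiness depends on a direct count of dyes per molecule. Dialysis removes surplus 2-PCA labels from myoglobin and RNase A but leaves them on the lysine-free cytochrome CjX183-D, so cleanup alone cannot vouch for an untested nanobody.

Give a trial portion 24 hours of dialysis at 4 °C and read the dye count from its intact mass spectrum. Because retention varies with protein and reagent, remeasure after another day's dialysis at 37 °C. Accept the probe if the first spectrum shows no extras and the second shows enough single label. Otherwise, screen different reagents.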